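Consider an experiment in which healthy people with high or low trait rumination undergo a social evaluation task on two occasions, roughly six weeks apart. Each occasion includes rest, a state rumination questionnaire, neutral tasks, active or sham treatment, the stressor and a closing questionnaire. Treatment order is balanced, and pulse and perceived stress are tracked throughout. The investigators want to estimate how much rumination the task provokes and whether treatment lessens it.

Reading closing minus opening scores as the stress response confuses two changes. Call the resting score A, the level immediately before stress B, and the closing score C. Then

C − A = (B − A) + (C − B).

A fall during the preliminaries can cancel or outweigh a rise under stress. This matters especially on the second occasion, when reliable increases over A can dwindle to a few percent and roughly a third of high ruminators may end reliably lower. Pulse and perceived stress can still climb, so they cannot settle what rumination did.

It follows that B must be measured. Keep A as well, taking A and C after matched rests, because B does not follow rest. Examine both C − A and C − B.

Next, separate change from noise. With baseline standard deviation SD and reliability r, one rating has error variance SD² × (1 − r). Subtracting two ratings with independent errors doubles this, giving

reliable change index = (post − pre) / (SD × √(2 × (1 − r))).

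Use the same denominator across occasions. For each baseline, occasion and trait group, tally increases above 1.96, decreases below −1.96 and unchanged cases. Noise supplies about 2.5% per tail.

Occasion can also shift the scores, so plot them raw and compare baselines. A higher second baseline suggests anticipation. Model treatment order, since an occasion effect enters active-minus-sham differences with opposite signs in the two orders.

If both baselines show chance-level increases and no mean rise the second time, there was little to prevent, however balanced the order. Hence prefer single-exposure parallel groups, or prespecify a first-occasion comparison and recalculate its power. Simulations should allow zero and negative second responses.

The algebra is general, but the expected sizes have narrow support, mainly in young women, and the early fall is unconfirmed for second occasions alone. Pilot both exposures when your setting differs.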